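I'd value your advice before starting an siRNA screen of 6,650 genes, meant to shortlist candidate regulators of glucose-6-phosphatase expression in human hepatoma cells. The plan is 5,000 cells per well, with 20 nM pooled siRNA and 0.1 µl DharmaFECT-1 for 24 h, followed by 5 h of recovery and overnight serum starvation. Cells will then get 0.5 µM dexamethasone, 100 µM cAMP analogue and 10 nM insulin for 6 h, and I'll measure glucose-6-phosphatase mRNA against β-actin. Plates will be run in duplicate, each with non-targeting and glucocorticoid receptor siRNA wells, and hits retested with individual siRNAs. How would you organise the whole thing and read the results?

Let's start with the cells, because this hormone recipe comes from hepatocyte physiology. It relies on working glucocorticoid, cAMP and insulin pathways and measurable G6PC expression. Hepatoma lines often express less G6PC than primary hepatocytes, but can retain these responses. We would be in trouble if insulin pushed the transcript to the detection floor, since we could then see only increases. Our glucocorticoid receptor wells test this directly: if they fall clearly below non-targeting wells, we have room to see decreases.

Could transfection itself distort the response? Lipid and siRNA can stress cells, but these doses are modest, the cells have about a day to recover, and non-targeting wells get the same treatment. A shared shift normalises out. It would have to nearly erase the hormone response to defeat the screen, which is unlikely.

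We also rely on β-actin being steady. Some knockdowns will kill cells or alter actin expression, but that affects individual hits, and we can flag them by inspecting both raw signals.

So we can go ahead as designed. We first run a pilot plate with basal, dexamethasone plus cAMP, and full-cocktail conditions, comparing untransfected and control siRNA wells, and lower insulin only if suppression is nearly complete. We then screen in batches with matched hormone timing and controls spread across each plate. We score log G6PC/β-actin as a robust z-score within plates, repeat plates with poor control separation, and take forward genes beyond roughly two to three units in both duplicates. A decrease suggests a gene that supports expression, while an increase suggests a repressor or a mediator of insulin action. We require at least two individual siRNAs to agree, confirm knockdown, and retest with and without insulin to separate those possibilities. That gives us a sound shortlist, though long-lived proteins may be missed with about two days of knockdown.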